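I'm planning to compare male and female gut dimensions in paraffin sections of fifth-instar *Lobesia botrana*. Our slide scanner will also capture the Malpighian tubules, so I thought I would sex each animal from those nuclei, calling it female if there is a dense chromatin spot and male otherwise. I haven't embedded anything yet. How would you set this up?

That spot forms from the many W copies in a female's polyploid nucleus. Although clear in third instars of your species, it is tiny or sometimes undetectable in fifth instars, so sharp scans can still make females look male. Identify about 20 larvae of each sex by their gonads, process them your way, and read about 30 tubule nuclei apiece blind. Trust the spot only if the sexes separate cleanly. Meanwhile, try to identify testes or ovaries in every larva before embedding, and group your gut measurements by those records.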